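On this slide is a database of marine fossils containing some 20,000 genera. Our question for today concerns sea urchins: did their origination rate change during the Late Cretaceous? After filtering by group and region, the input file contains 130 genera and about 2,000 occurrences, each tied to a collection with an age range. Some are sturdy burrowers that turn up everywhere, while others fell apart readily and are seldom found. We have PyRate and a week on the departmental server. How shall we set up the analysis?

We'll set it up in the ordinary way, with the default Metropolis-Hastings sampler and with -mG, which lets preservation vary among lineages following a Gamma distribution.

Some of you have heard that -mG is risky for marine compilations. Think about when that applies. With thousands of taxa, the default sampler becomes too slow and people turn to Gibbs sampling. Gibbs together with -mG can converge falsely, so that every trace looks calm although the replicates have landed on very different preservation rates. In that situation you drop -mG. Now, how many genera will our chain actually see? It will see 130. The size of the parent database is irrelevant, we have no need of Gibbs, and our urchins really do differ in how well they fossilise.

Begin by making sure the file includes records older and younger than the Late Cretaceous, so that the edges of our window don't masquerade as originations and extinctions. Make ten copies with randomised ages, drawing a single age for each collection.

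Next, let -PPmodeltest choose the preservation model. If it favours changes through time, put the shifts at stage boundaries, and use -pP 1.5 0 so the data inform the rate of the prior.

Then launch the default sampler with -mG on all ten copies. Ten million iterations is a reasonable start. Throw away the first tenth, look at the traces, and keep going until each effective sample size is over 200.

After that, lay the preservation estimates over one another, bin by bin. This is routine care with any sampler. Should one replicate stand apart, run independent chains on its ages to see whether the dates or the chain are responsible.

Finally, once the runs have converged, combine their samples and plot origination through time with its credible interval. We can take that curve directly from PyRate, since the extra LiteRate step is there to recover resolution lost through Gibbs sampling.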